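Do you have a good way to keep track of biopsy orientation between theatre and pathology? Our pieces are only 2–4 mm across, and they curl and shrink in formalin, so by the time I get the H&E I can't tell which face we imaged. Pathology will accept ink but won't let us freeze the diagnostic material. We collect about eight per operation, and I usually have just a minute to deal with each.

I'd ink the face opposite the one you imaged and hold the piece flat while it fixes. Pre-label one cassette per biopsy to keep this within a minute.

- Image first, since ink can absorb or fluoresce.
- Blot, then dab tissue-marking dye on the back with a cocktail stick. Add a second colour at one edge if rotation matters.
- Lay it inked side down on damp biopsy paper, photograph it with its label, and close it gently between formalin-wetted foam pads.

Ask pathology to embed on edge and cut perpendicular to the imaged face, which will then be the surface opposite the ink. Try it on spare tissue first. If the ink runs, set it with dilute acetic acid, and if pieces still twist, ask about agar pre-embedding.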